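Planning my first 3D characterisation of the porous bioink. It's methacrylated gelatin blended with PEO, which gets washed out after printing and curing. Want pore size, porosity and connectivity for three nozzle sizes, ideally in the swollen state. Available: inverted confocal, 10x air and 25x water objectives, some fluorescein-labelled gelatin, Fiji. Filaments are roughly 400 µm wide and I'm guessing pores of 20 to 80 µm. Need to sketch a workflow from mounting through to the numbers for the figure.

Use the 25x water objective on labelled, swollen filaments and segment the dark pores.

1. Start with labelled gelatin at about 5% of total gelatin, ideally methacrylated so it stays put. Check that fluorescence survives curing.
2. Print three independent batches per nozzle, keeping temperature and time since mixing constant. Include a cast control.
3. Wash in PBS at 37 °C for 24 to 48 hours, with several changes.
4. Mount in PBS on a #1.5 glass-bottom dish, restrained without compression. Measure filament width at 10x.
5. Image at 488 nm, 1 Airy unit, roughly 0.5 µm pixels and 1 to 2 µm steps. Take three stacks per batch, as deep as contrast allows, perhaps 100 to 200 µm. If the core is dim, image a cut face.
6. In Fiji, resample to isotropic voxels, median filter, correct depth attenuation and apply Otsu thresholding, checking against the raw images. Mask out the surrounding bath.
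7. Calculate porosity as pore volume over masked volume, size with Local Thickness, and connectivity as the largest connected component's share of pore volume using MorphoLibJ. If pores contain isolated gelatin droplets, Local Thickness treats them as walls and underestimates size. For sizing only, fill those islands in a copy of the mask, working in 3D so real struts survive, and check against manual wall-to-wall widths.

Show orthogonal views, volume-weighted size distributions, and porosity and connectivity with one point per batch. Pilot one filament first, because unresolved walls inflate connectivity. If you can get 2 MDa rhodamine-dextran, its entry will confirm which pores are open.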